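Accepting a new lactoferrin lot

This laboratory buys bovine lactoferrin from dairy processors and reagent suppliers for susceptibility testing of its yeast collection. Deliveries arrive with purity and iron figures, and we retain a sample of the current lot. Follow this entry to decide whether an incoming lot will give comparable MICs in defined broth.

1. Examine both lots for fragments by SDS-PAGE at 2 and 100 μg per lane, with MALDI-TOF confirmation. This matters most, because intact material can have roughly 16-fold higher MICs than fragment-rich material despite similar free iron capacity. Grade does not reliably indicate fragment content.
2. Reserve an untreated portion of each. Deplete a second by dialysis against pH 3 citrate, then water, for 24 hours each. Load a third with ferric nitrilotriacetate at two irons per molecule and dialyse. This separates iron status from origin.
3. Reassay protein, because dialysis dilutes it. Determine iron by ICP-MS and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
4. Test everything together up to 1,024 μg/ml, since shorter series can miss weak lots.
5. Judge origin from the depleted portions and iron from the treatments within each lot. Inactivation by iron does not prove that capacity sets potency.
6. Accept lots on their untreated MICs, repeating any twofold difference. The link to fragments is correlational and based on few products, so gels only guide expectations.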